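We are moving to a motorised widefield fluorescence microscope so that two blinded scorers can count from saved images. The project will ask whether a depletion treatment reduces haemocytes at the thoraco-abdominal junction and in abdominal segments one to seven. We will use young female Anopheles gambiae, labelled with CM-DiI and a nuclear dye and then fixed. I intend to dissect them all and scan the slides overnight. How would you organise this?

Add an imaging session before the dissections. Opening these females can reduce the identifiable cells in segment one, in all likelihood because ripped flight muscle takes on dye and outshines them. Blinded scorers cannot count cells that the images fail to show.

Fix at five to six days old, trim off the head, legs and wings, and position each closed body dorsal side up. Photograph the junction and first segment through the cuticle at 200–400×, in both channels. Have the scorers count doubly labelled cells measuring 9–18 µm. Confirm that visibility is comparable in treated and control females.

Before committing to the full set, image about 15 females intact, dissect them, and image the same individuals again. Compare counts segment by segment and look for newly fluorescent muscle. If segments two to seven hold their counts, scan those dissected overnight as planned. If any loses cells, move that segment into the intact session for both groups. In either case, judge depletion at the junction and in segment one from the images taken before cutting.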